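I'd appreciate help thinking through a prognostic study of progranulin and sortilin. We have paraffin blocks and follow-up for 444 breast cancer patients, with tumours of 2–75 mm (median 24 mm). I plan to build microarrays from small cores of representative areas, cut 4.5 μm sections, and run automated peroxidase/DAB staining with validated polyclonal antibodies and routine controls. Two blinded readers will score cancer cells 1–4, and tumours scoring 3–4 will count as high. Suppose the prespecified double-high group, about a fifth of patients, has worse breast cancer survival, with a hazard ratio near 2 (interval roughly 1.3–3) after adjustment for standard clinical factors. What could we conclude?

Let's follow the tissue and ask whether any step could make dangerous tumours look double-high. Formalin preserves protein but also masks epitopes, and it penetrates slowly, so a 75 mm tumour may fix differently from a 2 mm one. Ethanol, xylene, hot wax and storage can alter antigenicity further. To create a hazard ratio of 2, these effects would have to track outcome strongly beyond the size and grade we adjust for. Poor fixation more often weakens staining, so that seems unlikely.

Next we core, mount and heat the sections. Coring samples only part of a tumour, and retrieval can lift cores off the slide. Both mainly cost us information, while staining many patients together limits batch differences.

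Then we add antibodies, peroxidase and DAB. Retrieval can expose endogenous biotin if our detection uses it, blood cells have peroxidase activity, and macrophages contain real progranulin. Shared background could inflate both scores, but routine blocking and negative controls address the chemistry, and our readers score only cancer cells. Haematoxylin and mountant should do little to a stable DAB deposit. None of this plausibly accounts for the result.

We could conclude that high staining for both proteins marks worse breast cancer survival in this cohort, with roughly twice the hazard after adjustment, although the excess could be modest or threefold. That supports a candidate prognostic marker for validation in another cohort. It does not establish that progranulin signalling through sortilin causes the deaths, and claiming that the pair outperforms either marker alone would need a direct comparison.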